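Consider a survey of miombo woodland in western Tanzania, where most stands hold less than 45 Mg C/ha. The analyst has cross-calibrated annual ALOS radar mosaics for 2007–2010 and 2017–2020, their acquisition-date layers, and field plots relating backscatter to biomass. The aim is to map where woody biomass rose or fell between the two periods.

Mosaics join paths imaged on different days, so subtraction can produce stripes larger than the real change. Averaging only dilutes them. Soil moisture regression may also leave them, probably partly because the provider has already adjusted the paths. The change data themselves must identify the troublesome acquisitions.

At one hectare, in linear power, compute 100 × (late − early) / (early × years elapsed) for all 16 year pairs. Within a window 240 km across track by 90 km along track, segment each map by days between acquisitions, which separates the path combinations.

Find each segment's first and third quartiles, and its fraction of wooded pixels (above 10 Mg C/ha) exceeding the median change across all pairs. Flag segments with any statistic outside its 10th–90th percentile range across that window's segments and pairs. Advance by thirds of a window, masking an area from a pair if most of its windows flag it.

Composite each period, weighting each year's backscatter and date by its surviving pairs. Convert to biomass, subtract, and divide by each pixel's interval. Path edges should fade while known clearings remain.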